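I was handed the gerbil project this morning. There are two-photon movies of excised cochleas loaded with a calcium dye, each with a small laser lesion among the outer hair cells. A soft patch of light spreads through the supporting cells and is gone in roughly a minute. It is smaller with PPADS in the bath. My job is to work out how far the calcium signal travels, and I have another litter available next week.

Before measuring distances, I need to know whether that patch appears without dye. Injured mouse cochlea can brighten with no indicator, also for about a minute, and PPADS reduces that too. My timing and drug results therefore cannot establish calcium. The evidence is thin and may not extend to gerbils, so I will lesion several mock-loaded cochleas, with and without PPADS, matching age, turn, depth, power, gain and lesion size. I will compare ΔF = F − F₀, since dim baselines inflate ratios, and map only brightening that follows loaded cells and clearly exceeds those controls.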